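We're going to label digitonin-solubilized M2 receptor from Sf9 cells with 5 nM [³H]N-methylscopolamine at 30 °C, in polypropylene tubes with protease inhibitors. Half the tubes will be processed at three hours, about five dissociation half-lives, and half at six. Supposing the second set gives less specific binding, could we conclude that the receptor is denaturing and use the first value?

You would be assigning a cause to a decline without seeing where it ends. A system losing material and one returning from an overshoot both slope downward, and two points cannot tell them apart.

Here an overshoot is expected. Binding is greatest at about 20 minutes and then subsides, apparently as sites adopt lower affinity, a change that dissociation kinetics don't disclose. Your conclusion would condemn a possibly sound extract and keep the more inflated value.

Add samples at 9, 15 and 21 hours, over which binding should be constant and above zero. That would argue against continuing denaturation, though a fragile subpopulation could also leave a plateau. If that doubt matters, add saturating radioligand late and compare with tubes saturated from the start and read early, since weakened sites should still count toward that capacity but dead ones will not. For your equilibrium value, use about 15 hours.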